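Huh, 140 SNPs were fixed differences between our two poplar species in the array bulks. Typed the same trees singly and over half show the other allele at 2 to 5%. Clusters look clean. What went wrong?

Most likely the bulks simply couldn't see the rare alleles. An allele at 2 to 5% barely shifts the array signal, so the bulk lands in the homozygous cluster and looks fixed. With clean clusters, I'd trust the individual calls. Selecting the most extreme SNPs also favours those whose differences were overestimated.

Low levels of shared alleles are normal in poplars. To see where yours come from, count the other species' alleles in each tree and plot them by genome position.

- If they are scattered thinly across many trees, shared ancestral variation or old introgression is likeliest. Keep the trees and treat the markers as nearly diagnostic.
- If a few trees carry most of them in long heterozygous runs, those are probably backcrosses. Check with ADMIXTURE or STRUCTURE at K = 2 on genome-wide SNPs, then remove them from the reference set. One first backcross among 20 trees would give 2.5% at about half your loci, so look for this first.
- If a few trees carry most of them without forming runs, and have poorer call rates or intermediate signals, suspect mixed DNA and extract those again.

An F1 or a tree labelled as the wrong species fits less well, because it would affect nearly all 140 loci.

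Then recalculate frequencies from the individual genotypes and rank the SNPs by the difference between species. Use these frequencies in any power simulations too, since the bulk values exaggerate divergence and make hybrids look easier to classify. Differences of 0.9 or more are excellent for identifying species and early hybrids, so most of your panel should remain useful. Spread the markers across chromosomes and use a method that allows for shared alleles, such as NewHybrids, so that pure trees aren't called backcrosses.

If you need strictly diagnostic markers, test the survivors on independent trees from across both ranges. Type them singly, because fresh bulks would have the same blind spot. Seeing no copies in 30 unrelated trees still allows a frequency of about 5% at 95% confidence, and it takes about 150 per species to bring that limit down to 1%.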